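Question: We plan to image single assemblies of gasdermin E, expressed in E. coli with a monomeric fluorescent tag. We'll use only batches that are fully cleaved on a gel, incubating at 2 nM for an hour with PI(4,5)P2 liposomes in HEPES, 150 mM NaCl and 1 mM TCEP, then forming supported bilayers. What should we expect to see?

Best answer: Most people would ask about incomplete activation, but your gel covers that.

I'd look at the protective ingredient held at 500,000 times your protein concentration. In such excess, a helper's slight side effects can hinder the process it's there to support. Yeast growers meet this when citrate-phosphate, added to keep cultures neutral, delays their growth for unknown reasons.

Your candidate is TCEP, and you may see misleadingly few spots. With nanomolar mouse gasdermin D, 1 mM TCEP, DTT or 2-mercaptoethanol can cut stable membrane binding. Not every lab finds this, and it may not extend to gasdermin E, so check directly.

Prepare one sample without reductant, exchanging the protein and caspase buffers if they carry any, and another with 1 mM TCEP. Count spots per area before fitting sizes, since failed assemblies may simply wash off. If TCEP lowers the count, leave it out. Also test whether the cysteines are free to be protected, using thiol capture with and without hydroxylamine after blocking. Bacterially made gasdermin D can already be S-acylated.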